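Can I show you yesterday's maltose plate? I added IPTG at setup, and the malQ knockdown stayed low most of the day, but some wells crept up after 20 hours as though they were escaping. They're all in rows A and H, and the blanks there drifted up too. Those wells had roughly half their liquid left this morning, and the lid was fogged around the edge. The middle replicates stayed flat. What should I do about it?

That looks like evaporation and condensation at the plate edge, and your knockdown seems to be holding. Escape can't explain rising blanks, and it wouldn't pick out rows A and H. Losing half the volume concentrates the medium and changes the meniscus, while fog on the lid scatters light and reads as extra OD.

For yesterday's plate, exclude rows A and H for all strains, along with any wells in columns 1 and 12 that lost volume, and note why. Use the middle replicates with interior blanks, or early blank readings if you only had blanks at the edge. I wouldn't try to rescue the outer wells by subtracting the drift, because each dries differently. If you have enough interior replicates and your control grew normally, you needn't repeat it.

Next time, fill the outer 36 wells with 200 to 300 µL of sterile water and put samples and blanks in the inner 60, at 150 to 200 µL each. Scatter the replicates so that no strain is tied to one position. Tape the lid around the sides, leaving small gaps for air, and prewarm the plate and medium. If your reader allows it, set the top 1 to 2°C warmer than the bottom to stop fogging. Should you need all 96 wells, use an optically clear, gas-permeable seal, checking first that the control grows normally under it. You can also simply end the run before 20 hours if the control has plateaued by then.

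I'd only suspect escape if an interior well with its full volume climbs steadily while the blanks stay flat. In that case, streak it out and retest a few colonies in maltose with IPTG beside the original strain. A real escaper will grow promptly the second time.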